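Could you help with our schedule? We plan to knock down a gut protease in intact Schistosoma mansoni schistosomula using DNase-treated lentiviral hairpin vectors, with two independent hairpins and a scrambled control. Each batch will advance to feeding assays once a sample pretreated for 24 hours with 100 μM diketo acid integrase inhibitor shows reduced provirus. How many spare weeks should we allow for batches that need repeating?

Off-target effects are the standard concern, and your two independent hairpins provide for that.

The trouble for your calendar is a checkpoint that opens only if a drug works inside whole larvae. Any such gate tests drug access along with the biology, and rejects good material when access is poor.

With this inhibitor and dose, expect treated schistosomula to give about the untreated signal even when integration occurs. Nearly every batch might fail, however many weeks you allow. AZT and nevirapine behave similarly, although the latter needs no activation. The evidence is limited, and the idea that the worms exclude or expel these compounds remains a guess.

Replace the checkpoint before fixing any dates. Give a sample from each batch a matched dose of vector heated for two hours at 65°C, and measure early and late cDNA at 24–48 hours. Advance the batch if active vector gives a clear signal and heated vector is near background. That takes roughly three days. Put your spare weeks at the start, for sequencing vector–genome junctions from a pilot batch, and require the vector end plus at least 30 uniquely mapped host bases. Integration doesn't establish hairpin expression, so also leave a day to measure the protease transcript before the feeding assays.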